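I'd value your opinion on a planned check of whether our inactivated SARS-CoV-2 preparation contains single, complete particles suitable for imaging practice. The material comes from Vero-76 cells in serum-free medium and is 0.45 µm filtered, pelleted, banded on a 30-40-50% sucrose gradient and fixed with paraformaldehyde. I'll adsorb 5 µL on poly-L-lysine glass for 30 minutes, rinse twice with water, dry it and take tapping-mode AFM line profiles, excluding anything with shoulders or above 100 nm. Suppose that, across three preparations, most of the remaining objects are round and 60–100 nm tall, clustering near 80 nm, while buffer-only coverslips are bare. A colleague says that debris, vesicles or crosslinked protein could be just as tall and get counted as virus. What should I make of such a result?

I would read that result as a preparation dominated by single, intact-looking virions, and use it for imaging practice.

Your colleague is right that height carries no chemical identity, and bare buffer coverslips say nothing about material from the cells. To mislead you, though, contaminants would have to band with the virus, rival it in number and dry into round objects of one particular height. Serum-free medium removes a major source of vesicles and protein, and filtration and banding remove most debris and soluble protein before the fixative is added. Some cellular vesicles will band with the virus, but they vary in size and usually flatten to a few tens of nanometres or less on drying, whereas fixed virions have a crosslinked ribonucleoprotein interior to support them. Protein aggregates tend to be irregular and broadly distributed in size.

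Your cutoff imposes the 100 nm upper limit, but it cannot create a peak near 80 nm in three preparations. That height fits a fixed coronavirus, and an occasional miscounted vesicle would not affect your purpose.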